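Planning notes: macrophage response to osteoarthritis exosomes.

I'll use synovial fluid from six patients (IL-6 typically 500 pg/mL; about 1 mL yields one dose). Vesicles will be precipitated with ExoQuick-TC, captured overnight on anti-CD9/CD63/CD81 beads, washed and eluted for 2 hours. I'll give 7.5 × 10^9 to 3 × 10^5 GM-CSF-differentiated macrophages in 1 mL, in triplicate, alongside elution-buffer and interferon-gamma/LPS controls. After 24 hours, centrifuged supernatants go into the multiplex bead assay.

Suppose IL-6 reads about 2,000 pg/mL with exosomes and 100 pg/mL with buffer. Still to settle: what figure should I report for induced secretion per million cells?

Your bead assay can't distinguish patient IL-6 from newly secreted IL-6, and ExoQuick does bring down soluble protein, so carryover is worth sizing. One dose starts from about 500 pg. Even complete recovery would add only 500 pg/mL, about a quarter of your 1,900 pg/mL increase. After precipitation, immunocapture and washing, probably a few percent or less remains, which is negligible.

The washes should likewise remove most of the precipitating polymer. Elution buffer could affect the cells or the assay, but your buffer control covers its effect on baseline. The capture beads might shed antibody or introduce endotoxin, which that control would miss. Nothing here suggests enough to drive a twentyfold rise, and it would affect what you call the stimulus rather than the amount secreted. The final spin removes cells and leaves soluble IL-6 in the supernatant.

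Subtract the buffer value and multiply by 1 mL to get 1,900 pg, then divide by 0.3 million cells. Report about 6,300 pg (6.3 ng) of induced IL-6 per million macrophages plated over 24 hours, with no correction for carryover.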